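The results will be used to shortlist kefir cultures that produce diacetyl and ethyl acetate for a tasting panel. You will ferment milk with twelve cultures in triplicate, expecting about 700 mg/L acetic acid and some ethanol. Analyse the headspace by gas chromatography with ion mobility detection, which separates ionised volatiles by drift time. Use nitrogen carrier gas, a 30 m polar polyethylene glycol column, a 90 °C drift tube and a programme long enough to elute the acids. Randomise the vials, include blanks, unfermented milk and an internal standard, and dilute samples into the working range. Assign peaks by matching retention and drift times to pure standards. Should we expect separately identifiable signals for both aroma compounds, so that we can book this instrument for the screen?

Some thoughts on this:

Diacetyl and ethyl acetate both pass readily from fermented milk into the headspace, accompanied by ethanol and some acetic acid. Compounds entering an ion mobility detector together compete for limited charge and can form mixed clusters, so an abundant neighbour could obscure either target despite having a different drift time.

Acetic acid at 700 mg/L is the first candidate. On a nonpolar column it elutes close to both targets, but polyethylene glycol retains it strongly through hydrogen bonding. Approximate retention indices on this phase are 890 for ethyl acetate, 980 for diacetyl and 1,450 for acetic acid. The targets therefore arrive separately and long before the acid. Running the programme until the acids elute keeps them out of the next injection, and blanks would expose carryover.

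Ethanol lies closer, at about 930, and could tail towards diacetyl if heavily overloaded. However, gaps of 40 to 50 index units normally amount to several peak widths on a 30 m column, and dilution into the working range limits overload. The milk volatile 2-pentanone can elute near diacetyl, but drift time and its monomer and dimer pattern offer further discrimination, while unfermented milk shows the starting background. Some competition for charge could affect peak size without being likely to prevent identification.

Inside the detector, both targets accept protons from the hydrated reactant ions formed in nitrogen. Each may give more than one signal through dimer formation or some fragmentation at 90 °C. Pure standards undergo the same reactions, and these products keep the retention time of their parent, so they would not cause one target to be mistaken for the other. The internal standard and randomised triplicates adequately cover changes in response during a shortlisting run.

Separately identifiable signals for both aroma compounds can be expected with good confidence, since the polar column resolves them from each other and from the main fermentation products before ionisation. The instrument can be booked for the screen as described.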